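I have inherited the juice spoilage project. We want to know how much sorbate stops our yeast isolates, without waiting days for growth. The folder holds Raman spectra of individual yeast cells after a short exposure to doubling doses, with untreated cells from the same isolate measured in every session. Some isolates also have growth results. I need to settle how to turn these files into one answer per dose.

I should score cells separately and let them vote. First I'll subtract the matching session's untreated mean from each spectrum. Then I'll teach a radial-kernel support vector machine to distinguish untreated from inhibited cells, and find where most become "affected".

Why not average? Around the inhibitory dose, the same bands could rise in some cells, fall in others and hold steady elsewhere. Sensitive yeast would then look tolerant, and no straight boundary would capture both responses. I'm borrowing this from E. coli, so I'll compare it with averaging on withheld days.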